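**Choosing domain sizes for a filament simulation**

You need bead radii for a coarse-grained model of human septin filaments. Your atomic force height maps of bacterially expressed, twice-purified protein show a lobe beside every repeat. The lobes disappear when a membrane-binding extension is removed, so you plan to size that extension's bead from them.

A radius taken straight from these lobes could build E. coli lipid into every simulation as protein. Lipid can apparently survive stringent purification, repeat with its binding sites and vanish with their deletion.

Before fitting, extract both constructs and a buffer blank with chloroform and methanol. Check for bacterial phospholipids and detergent by mass spectrometry, confirming sensitivity with a lipid spike. If lipid appears, wash immobilized protein with CHAPS, remove the detergent, recheck lipid and integrity, and reimage. Fit only fixed, domain-sized lobes from material that tests clean.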